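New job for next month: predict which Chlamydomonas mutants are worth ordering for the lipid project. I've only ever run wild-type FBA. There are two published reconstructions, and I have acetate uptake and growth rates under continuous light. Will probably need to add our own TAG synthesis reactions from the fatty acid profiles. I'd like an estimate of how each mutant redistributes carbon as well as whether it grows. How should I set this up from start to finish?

I'd run both parsimonious FBA and minimal adjustment in COBRApy, approximating adapted and immediate responses respectively. Write both objectives using metabolite turnover (each metabolite's total production). Standard parsimony and MOMA sum over fluxes, so the arbitrary scaling of reactions, including your TAG additions, can change predicted routes.

1. Choose the reconstruction that best predicts your growth from measured acetate uptake and realistic light, favouring detailed lipid coverage.
2. Add balanced TAG reactions using your fatty acid molar fractions, plus a TAG demand. Check that nothing makes ATP without inputs.
3. Split reversible reactions and calculate a wild type reference minimising total turnover at your growth rate, with measured or literature TAG accumulation.
4. Delete each gene, recording growth and carbon flow to TAG, starch and CO2. For minimal adjustment, minimise summed absolute turnover changes (MiMBl), checking that simultaneous forward and backward fluxes aren't faking turnover.
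5. Compare TAG flux ranges at 90% of each mutant's maximum growth, since maximising growth alone disfavours storage.
6. Order 10 to 20 candidates that hold up across methods, alternative references and reconstructions, ideally two CLiP alleles each, plus the parent and a starchless control.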